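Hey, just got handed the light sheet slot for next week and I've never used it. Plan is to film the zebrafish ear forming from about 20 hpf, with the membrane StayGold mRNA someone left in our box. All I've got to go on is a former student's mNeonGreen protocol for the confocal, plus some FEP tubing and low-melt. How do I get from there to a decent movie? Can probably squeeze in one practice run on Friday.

Use Friday as a full overnight rehearsal, and ask the facility to help with alignment and confirm that your tubing fits. The mNeonGreen protocol's laser line and filter will suit StayGold, but its power settings won't transfer.

Find out which StayGold you have. In day-old embryos, mStayGold is about as bright as mNeonGreen, E138D needs roughly twice the power, and mBaoJin also needs extra. Check the mRNA on a gel, then inject about 50 and 100 pg into separate batches at the one-cell stage on Thursday. At 28.5°C, a 10 am clutch reaches 20 hpf at 6 am, so hold them at about 24°C after gastrulation starts and stage by somites, aiming for about 22.

Dechorionate bright, normal embryos and draw them into cleaned FEP, around 0.8 mm bore, in 0.1% low-melt with 0.016% tricaine. Plug the bottom with 1% agarose. Soft agarose allows growth, while 1% throughout is steadier but only suits a few hours. Fill the chamber with E3 and tricaine at 28.5°C, and rotate the ear towards the detection objective, keeping yolk out of the light path.

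Start with a 20x water objective, low 488 nm power, 20 to 50 ms exposures and 1 µm steps every three to five minutes. Raise the power until membranes are clear, as all three variants bleach slowly. Leave 50 µm spare on each side, since drift is the likeliest spoiler, and watch the first hour. Allow several hundred gigabytes.

Afterwards, compare your embryo with an unimaged sibling, and reduce the light if it lags. If all were dim, make fresh mRNA, ideally mStayGold.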